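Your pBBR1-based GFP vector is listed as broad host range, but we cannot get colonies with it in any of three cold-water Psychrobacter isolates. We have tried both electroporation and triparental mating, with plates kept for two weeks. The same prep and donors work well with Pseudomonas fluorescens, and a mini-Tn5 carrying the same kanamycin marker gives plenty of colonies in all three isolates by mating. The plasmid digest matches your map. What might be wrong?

Most likely the pBBR1 replicon does not establish in your isolates. Despite its broad host range, it can fail in Psychrobacter, and the fix is a shuttle vector with a native Psychrobacter replicon. Plain pBBR1 does work in some strains, so check each isolate as below. Your controls point to replication: Pseudomonas shows that the plasmid and donors work, while mini-Tn5, which needs no replication in the recipient, shows that mating and kanamycin selection work.

Restriction is the next possibility, since the plasmid may carry sites the transposon lacks, although complete failure by mating in three isolates makes this less likely. GFP could also be toxic if strongly expressed. Finally, check that the kanamycin gene has the same promoter in both constructs, because weaker expression could leave real transconjugants unable to grow on your plates.

To separate these, run parallel matings with the GFP vector, an empty pBBR1 backbone, an empty native shuttle such as pPS-BR and an RSF1010-derived (IncQ) plasmid, keeping mini-Tn5 as the positive control. If you cannot get a shuttle, add a Psychrobacter plasmid's replication gene, with its promoter and origin, to the pBBR1 backbone. Mate overnight at a temperature your isolates tolerate, then allow several hours of recovery. Plate on your usual kanamycin concentration and on the lowest one that fully suppresses a recipient-only control, keeping your donor counterselection. Incubate at around 15 °C, or their preferred temperature.

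If the shuttle works and empty pBBR1 does not, that implicates replication. Recover intact shuttle from purified colonies and check retention without antibiotic, then move your cassette into it. If empty pBBR1 works, move GFP to a weaker promoter. If colonies appear only on lower kanamycin, confirm them by PCR and improve the marker's promoter. If only RSF1010 works, move your cassette there. If all the plasmids fail, revisit restriction and try another native replicon, since resident plasmids may be incompatible with the first. Should you recover even one true pBBR1 colony, extract its plasmid and electroporate it back into the same isolate alongside the E. coli prep. Much higher efficiency would suggest restriction or an adaptive plasmid mutation, which sequencing can distinguish.

If you simply need fluorescent cells, I would put GFP into the mini-Tn5 that already works. Compare several insertions for brightness and normal growth, since position affects both. Mini-Tn7 is a good alternative if you want a defined site, usually downstream of glmS. Either should be stable without antibiotic, though a single copy may need a stronger promoter.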